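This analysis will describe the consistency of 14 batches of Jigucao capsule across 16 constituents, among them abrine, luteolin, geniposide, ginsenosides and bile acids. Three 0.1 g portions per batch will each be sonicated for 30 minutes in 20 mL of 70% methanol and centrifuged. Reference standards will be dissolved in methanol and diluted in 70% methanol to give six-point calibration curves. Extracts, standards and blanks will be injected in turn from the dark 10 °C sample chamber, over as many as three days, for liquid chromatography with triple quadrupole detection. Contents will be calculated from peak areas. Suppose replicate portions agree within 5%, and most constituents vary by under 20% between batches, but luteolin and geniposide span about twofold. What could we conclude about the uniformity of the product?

We would conclude that the product is reasonably consistent for most of the measured constituents, but that its luteolin and geniposide contents differ substantially between batches. A twofold span is far beyond the 5% disagreement between separately extracted portions, which already includes weighing, extraction and injection error.

The wait of up to three days in the sample chamber could imitate batch differences if these two compounds decayed, or their detector response drifted, between early and late injections. That would require a change of about half during the run. Geniposide and luteolin should be stable over this period in 70% methanol, in the dark at 10 °C, and any loss is likely to be a few percent at most. The standards also sit in the same solvent and chamber and are injected through the sequence, so a change of that size in response would be conspicuous. Storage during the run is therefore not a credible explanation for the spread.

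We will report each constituent's mean content, range and between-batch relative standard deviation, and identify the batches with high or low luteolin and geniposide. Those two would be the priority markers for tighter control, starting with the source herbs and their processing. Whether any batch is out of specification will depend on the content limits set for the product, but the 14 batches could not be described as uniform across all 16 constituents.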